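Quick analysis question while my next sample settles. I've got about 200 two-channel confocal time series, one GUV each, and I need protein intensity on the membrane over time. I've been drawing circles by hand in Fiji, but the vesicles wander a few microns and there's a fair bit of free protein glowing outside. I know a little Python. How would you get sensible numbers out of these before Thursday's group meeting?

I'd fit a circle in every frame with scikit-image, using the lipid channel, assuming that's your second one. Find it with a Hough transform, refine it from radial intensity peaks, and let each fit seed the next.

Average the protein signal around the circle at each radius. Free protein creates a step beneath the membrane peak, so take a fixed band about five pixels wide and subtract the mean of the nearby inside and outside levels. Subtracting only the outside underestimates binding.

Check five movies against your hand measurements, then run the rest, saving overlays and flagging radius jumps. Plot one trace per vesicle plus the median.

If time gets tight, register a random 20 movies in Fiji, applying the lipid alignment to both channels, and reuse one set of rings per movie.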